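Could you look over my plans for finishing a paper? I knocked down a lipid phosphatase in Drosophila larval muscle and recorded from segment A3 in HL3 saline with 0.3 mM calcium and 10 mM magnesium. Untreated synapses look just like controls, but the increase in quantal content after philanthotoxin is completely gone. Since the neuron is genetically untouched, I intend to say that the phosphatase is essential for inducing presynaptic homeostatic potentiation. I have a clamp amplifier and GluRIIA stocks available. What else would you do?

What catches my eye is that every recording was made in 0.3 mM calcium, a fifth of the assumed physiological level. Potentiation can be induced normally and still be entirely unexpressed there. That can happen after a muscle-only knockdown with a clean baseline, so neither feature secures your claim.

Start with the experiment most likely to change your paper, which is to repeat the assay at 1.5 mM. Include knockdown and control larvae, both treated and untreated, and leave magnesium at 10 mM. Use two-electrode voltage clamp, or nonlinear summation may disguise a deficit.

Take mean evoked current over mean miniature current as quantal content, and judge each treated group against its own untreated genotype at that calcium. Full compensation for half-sized miniatures is a twofold rise. Look at baseline release again too, as it may prove reduced at 1.5 mM.

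If the answer changes with calcium, try 0.5, 0.7 and 1.0 mM. The changeover can be sudden, and you need its position in your saline.

Then test induction itself. Give the toxin at 0.3 mM, exchange the bath for 1.5 mM and record straight away, because induction needs only seconds to minutes. Complete compensation argues that it had already occurred. Also cross your knockdown into GluRIIA, where induction happens chronically in the animal. Compensation in high but not low recording calcium would again implicate expression.

If potentiation recovers and the exchange supports intact induction, say that losing the phosphatase makes expression sensitive to calcium. That is worth publishing, since normal synapses compensate across this range. If it never recovers while controls do, claim a requirement over the tested range without naming a stage.

I cannot predict which you will see. Recovery is known from one endosomal pathway, its mechanism is unclear, and other mutants fail at both extremes. Meanwhile, specify 0.3 mM in your draft and describe induction and the physiological requirement as untested.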